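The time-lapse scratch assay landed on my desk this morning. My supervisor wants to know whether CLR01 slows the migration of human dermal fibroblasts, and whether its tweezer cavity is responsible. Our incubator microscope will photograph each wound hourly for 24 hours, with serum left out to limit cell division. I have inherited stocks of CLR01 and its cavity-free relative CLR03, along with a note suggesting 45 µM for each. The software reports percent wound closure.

I should establish CLR03's own safe range and pair the compounds only inside it. Over a day without serum, this control can cost fibroblasts viability beyond roughly 16.7 µM, even though CLR01 should be tolerated at 50. An ailing monolayer closes slowly, so at 45 µM both compounds might delay closure, and I would wrongly dismiss a specific effect.

Support for that number is slim, and my confluent dermal cells may differ. I will expose unscratched monolayers to each stock at 4, 12, 18, 30 and 45 µM under filming conditions. A dose passes if MTT and nuclear counts both reach 90% of vehicle.

For now I am pencilling in pairs at 4 and 12 µM, extending upward if both compounds pass. Otherwise, 45 µM CLR01 gets a vehicle comparison and parallel viability wells, and I make no claim about the cavity at that dose.

If CLR03 wells show fewer cells and slower closure, I will go lower. Adjusting for density cannot make stressed cells crawl normally, and serum could blunt the tweezer.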